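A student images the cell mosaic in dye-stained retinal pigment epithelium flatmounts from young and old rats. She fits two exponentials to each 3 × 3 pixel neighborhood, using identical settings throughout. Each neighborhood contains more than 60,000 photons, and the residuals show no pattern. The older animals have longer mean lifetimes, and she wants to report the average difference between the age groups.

**When can neighborhood fits give shorter lifetimes than whole-cell fits?**

This can happen in dim recordings, possibly because scarce late photons leave the slow tail underestimated.

**Does that concern apply here?**

No. With over 60,000 photons per fit, the tail is well sampled, and the approaches should converge. Evidence across labs is mixed, but refitting a few summed cells is an easy check.

**How should she proceed?**

She should keep her fits, average τm = a₁τ₁ + a₂τ₂ (with a₁ + a₂ = 1) within each rat, and compare the groups with animals as replicates.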